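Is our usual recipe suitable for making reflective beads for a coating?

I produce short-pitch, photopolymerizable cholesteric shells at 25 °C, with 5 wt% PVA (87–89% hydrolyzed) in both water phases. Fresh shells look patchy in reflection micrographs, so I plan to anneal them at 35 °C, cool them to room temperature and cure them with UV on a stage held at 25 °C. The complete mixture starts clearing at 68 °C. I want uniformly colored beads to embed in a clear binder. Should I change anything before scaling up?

Your recipe is suitable, and you can keep your PVA.

The time to worry about this grade is when shells are heated into the isotropic phase and cooled back. At 5 wt%, they can then burst within seconds, and you would want at least 98% hydrolysis. Your warmest step is 35 °C, which is 33 K below clearing, so that transition never occurs. You are also well away from the anchoring change that produces focal conic domains, which begins only a few kelvin or less below clearing with this PVA. Its greater surface activity makes it a sensible choice here.

1. Produce the shells at 25 °C with your present inner and outer solutions.
2. Set aside a small sample, count the intact shells and photograph them in reflection.
3. Anneal that sample at 35 °C in a closed vial to limit evaporation. Keep it dark so that it does not cure early.
4. Inspect it at intervals, using light that will not activate the initiator. Continue until the patchiness has faded and the reflection stops changing. The time depends on your mixture and shell thickness, so let the images decide.
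5. Cool to room temperature, then check the count and texture again. The liquid crystal remains cholesteric throughout this step.
6. Photopolymerize on your 25 °C stage to fix the texture, and check the final color, since curing can shift it.
7. Rinse the beads and try a few in your binder. If they look right, process the full batch with the same settings.

If some shells remain patchy, give them more annealing time. Clearing them would leave an irregular fan texture on cooling that reorganizes very slowly, so your planned route is already the right one for uniform color.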